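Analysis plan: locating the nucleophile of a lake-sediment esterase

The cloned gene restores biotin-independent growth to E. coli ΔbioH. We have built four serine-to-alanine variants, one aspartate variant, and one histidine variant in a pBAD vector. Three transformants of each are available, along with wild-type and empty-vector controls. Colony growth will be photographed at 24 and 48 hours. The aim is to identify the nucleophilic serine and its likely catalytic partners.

The primary outcome will be biotin-free growth without arabinose. Induced growth cannot exclude a residue, because biotin demand is low enough for an overproduced, nearly inactive enzyme to satisfy it.

All strains will be streaked on M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic, and 0.1 U/mL avidin. A second set will also contain 0.02% arabinose. Viability plates will contain biotin and omit avidin.

Scoring requires good wild-type growth and none from the empty vector. Should the wild type need arabinose, we will adopt the smallest effective dose. Should every variant grow uninduced, we will repress with glucose and revalidate the wild type.

A serine variant growing only upon induction will be classed as a strong nucleophile candidate. Viable variants failing under both biotin-free conditions will also be catalytic candidates, as rescue is sparsely documented and may not occur here. Variants matching the uninduced wild type will be classed as probably catalytically intact.

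Final assignments will require purified protein, a folding check to address instability, and activity comparisons with the wild type at 3, 10, 30, and 100 nM.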